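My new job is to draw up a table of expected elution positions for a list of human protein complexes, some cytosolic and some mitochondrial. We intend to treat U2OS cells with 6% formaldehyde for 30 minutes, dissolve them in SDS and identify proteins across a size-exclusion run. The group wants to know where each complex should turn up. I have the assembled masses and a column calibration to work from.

A table built straight from those masses would put the 28S mitoribosomal subunit and Complex I early, and both entries would be wrong. With these cells and conditions, 28S proteins run entirely as monomers and Complex I proteins largely so. I will list both as late.

What counts in SDS is whether crosslinks hold the particle together. Its size and stability in the cell cannot tell me that. Exocyst, prefoldin, eIF3 and mitochondrial MICOS do survive, so I can list them as complexes. Chaperones and assemblies bound to DNA or RNA may spread over broad or multiple peaks.

For each remaining target, I need an immunoblot of one subunit in fixed and unfixed SDS lysates, without crosslink reversal. I am looking for movement to high mass after fixation. Tubulin and GAPDH cannot substitute, since they behave properly even while those two mitochondrial complexes run as monomers.

I will enter an assembled position only where survival is confirmed, and schedule native extraction and native size exclusion for the 28S subunit.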